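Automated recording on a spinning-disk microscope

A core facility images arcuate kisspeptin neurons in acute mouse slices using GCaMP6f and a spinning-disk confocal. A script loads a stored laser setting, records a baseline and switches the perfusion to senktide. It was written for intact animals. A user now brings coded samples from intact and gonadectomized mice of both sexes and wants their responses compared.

Before running the script, stimulate pilot slices from both hormonal states and look for saturated pixels. Gonadectomy can make these cells several times brighter at rest, even when a constitutive promoter gives apparently similar protein levels and events are no more frequent. That brightness originates in the tissue, so a confocal camera can also clip their responses. The size is uncertain and needs checking on this instrument. If one laser setting cannot capture both faint events and bright peaks, match baselines by varying laser power alone, and save the measured power with each movie.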